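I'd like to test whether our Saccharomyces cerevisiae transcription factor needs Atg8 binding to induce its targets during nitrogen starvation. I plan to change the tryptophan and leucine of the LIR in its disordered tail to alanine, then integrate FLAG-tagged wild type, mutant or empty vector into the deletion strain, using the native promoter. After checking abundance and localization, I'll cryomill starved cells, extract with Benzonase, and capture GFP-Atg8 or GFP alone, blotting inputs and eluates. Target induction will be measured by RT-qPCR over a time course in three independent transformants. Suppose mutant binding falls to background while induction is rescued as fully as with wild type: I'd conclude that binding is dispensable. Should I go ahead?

Calling the interaction dispensable depends on whether an empty mutant eluate really reflects lost binding. During nitrogen starvation, much GFP-Atg8 travels to the vacuole and is degraded to free GFP, which still binds the capture resin. Lipidated Atg8 may also be lost with membranes during clarification. Both reduce useful bait, but they should affect wild type and mutant alike. Clear wild-type recovery above GFP alone, which the proposed outcome requires, would show that enough bait survived.

The transcription factor could itself be left in the chromatin pellet or degraded by the proteases abundant in starved yeast. Cryomilling limits degradation during breakage, Benzonase helps release DNA-bound protein and removes nucleic acid bridges, and the input blots would expose selective loss of the mutant.

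Tryptophan and leucine residues in a disordered tail can also belong to an activation domain or a degradation signal. Damage to an activation domain would confound a loss of induction, but it does not explain full rescue. Compensation through extra protein or greater nuclear accumulation is addressed by the abundance and localization checks, while the native promoter limits masking by overexpression.

The transcripts might instead be induced by another starvation-responsive factor. The empty-vector strain tests this, since rescue can only be seen where deletion impairs induction, and the time course would reveal a delay hidden at a single endpoint. Finally, a weak residual interaction could persist in cells yet dissociate during washing. No pull-down excludes that, but removing both hydrophobic anchors makes substantial binding through this motif unlikely.

Go ahead as planned. The stated result would support, with reasonable confidence, the conclusion that LIR-dependent Atg8 binding is dispensable for inducing these targets under these conditions, with only a small risk that undetected contact is sufficient.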